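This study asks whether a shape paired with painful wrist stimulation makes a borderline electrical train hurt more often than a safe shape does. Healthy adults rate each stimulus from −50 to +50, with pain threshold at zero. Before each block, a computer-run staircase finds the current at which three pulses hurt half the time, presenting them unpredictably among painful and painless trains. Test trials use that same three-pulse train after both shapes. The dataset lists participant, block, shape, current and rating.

A threshold stimulus needs an advance reduction when participants set the current themselves, because a stimulus they control and anticipate can hurt considerably more when later imposed among painful trials. Here the computer finds the threshold with unpredictable delivery and painful trains already mixed in. Calibration and testing match in those respects, so the staircase estimate will be used as it stands.

The analysis will proceed as follows.

1. Code each test rating above zero as painful and all others as non-painful.
2. Calculate each participant's proportion painful for each shape.
3. Subtract the safe-shape proportion from the pain-paired proportion, and report the mean difference with its 95% confidence interval. This is the primary estimate of conditioning.
4. Fit a mixed-effects logistic regression with shape and block as predictors, allowing intercepts and shape effects to vary by participant.
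5. Compare mean ratings between shapes within participants as a secondary outcome.

Current and overall proportion painful will be summarized by block as a routine check on drift. A reliably positive difference between shapes will support the conclusion that learning made the same stimulus more likely to be reported as painful.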